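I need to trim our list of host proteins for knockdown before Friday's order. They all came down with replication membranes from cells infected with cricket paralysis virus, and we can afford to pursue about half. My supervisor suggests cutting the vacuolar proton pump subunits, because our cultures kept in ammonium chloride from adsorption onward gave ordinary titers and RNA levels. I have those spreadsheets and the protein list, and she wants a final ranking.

Cutting those subunits would rest the ranking on one dosing schedule. Virus can reach full yield under constant ammonium chloride and still be badly inhibited when that dose first lands during its exponential rise. How often this happens is unknown, since it has been seen in only one system, but we would never revisit a discarded candidate.

So before ranking them, I'll find the rise on a synchronized growth curve. Parallel cultures will get their first dose after adsorption, just before the rise, halfway through, at its end or on the plateau, with the middle starts under a sixth of a cycle apart. I'll match medium changes, harvest together and compare log10(treated/control) for titer and RNA.

A dip at an intermediate start keeps the pump on the list, pending bafilomycin and vesicle pH measurements to tie the effect to acidity. No dip anywhere, with neutralization confirmed, would justify moving it down. If Friday comes first, the subunits stay in, marked as not yet adequately tested.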